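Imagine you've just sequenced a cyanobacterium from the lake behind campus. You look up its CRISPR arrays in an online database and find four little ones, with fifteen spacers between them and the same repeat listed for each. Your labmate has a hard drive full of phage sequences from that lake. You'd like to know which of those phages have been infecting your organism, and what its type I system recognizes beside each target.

Before you search, write those spacers underneath one another, all facing the same way. Push them flush left, then flush right. Spacers should differ. If nearly all share several bases at one edge, you're probably looking at repeat that the software missed. Hand it back to the repeat, cutting where the variety begins. Otherwise, about three quarters of those bases will mismatch, and your filter may throw out real phages. At the 5′ edge, they'll also sit over the very motif you want. Four agreeing arrays won't protect you, because software can make one mistake four times.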